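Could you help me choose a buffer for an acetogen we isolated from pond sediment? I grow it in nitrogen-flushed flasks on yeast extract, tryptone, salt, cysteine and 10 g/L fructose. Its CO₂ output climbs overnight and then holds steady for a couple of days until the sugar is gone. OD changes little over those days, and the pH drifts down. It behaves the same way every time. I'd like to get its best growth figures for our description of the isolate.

Test iron before changing the buffer. Steady sugar use with little growth is what happens when a trace metal runs out, and yeast extract and tryptone may supply too little. The pH would fall either way.

1. From one preculture, inoculate flasks with 0, 10, 20, 40 and 60 µM added iron(II). Each 20 µM takes 5.6 mg/L ferrous sulfate heptahydrate. *Clostridium ljungdahlii* needs roughly 5 µmol per gram of fructose, suggesting about 50 µM in total here. That estimate is thinly supported, and your isolate may differ.
2. Include ferrous chloride at matching iron concentration to exclude a sulfate effect, and a sugar-free flask without carryover to reveal growth on the broth itself.
3. Wherever the rate levels off, record cumulative CO₂ at that point and fit it as a + b × added iron. Your supplement is (expected total CO₂ − a)/b.
4. Verify that this dose keeps the rate climbing until fructose disappears, then remeasure OD and duration. Batch time could fall by about half.

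Should iron do nothing, try other nutrients singly, followed by buffering and tests for product inhibition.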